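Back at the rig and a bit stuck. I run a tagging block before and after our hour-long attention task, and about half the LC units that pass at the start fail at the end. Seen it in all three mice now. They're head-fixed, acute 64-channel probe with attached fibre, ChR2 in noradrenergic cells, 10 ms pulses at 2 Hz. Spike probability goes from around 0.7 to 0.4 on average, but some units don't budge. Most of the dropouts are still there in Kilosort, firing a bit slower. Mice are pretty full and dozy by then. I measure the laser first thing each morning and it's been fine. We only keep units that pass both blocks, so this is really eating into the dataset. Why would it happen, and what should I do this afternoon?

My best bet is that the cells are less excitable because the mice are sated and drowsy. LC firing falls with arousal, so a pulse that gave only 0.7 at the start easily becomes subthreshold. That fits the slower firing, and the unchanged units probably have more ChR2 or light to spare.

There are two other causes worth checking:

- Probe drift can shrink spikes so that Kilosort misses some, especially during synchronous evoked firing. This also mimics slower firing. Look for falling amplitudes, shifting depth and unassigned spikes in the raw trace after flashes. If you find them, check for split clusters and let the probe settle for 30 to 45 minutes in future.
- Laser output can sag after the morning measurement. Measure it with your actual pulse train just before and after a session, and warm it up longer or service the coupling if it changes.

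This afternoon, check amplitudes in your existing dropouts, then run one mouse as usual with two extra blocks at the end. After the normal final block, rouse the mouse with a gentle air puff, confirm that the pupil has widened, and repeat at the same power, skipping the first few seconds after the puff. Then run a block at about twice the power. About 100 pulses each will do.

Recovery with arousal points to state. Recovery only with more light means marginal drive, and the power meter will tell you whether the laser is responsible. No recovery, with shrinking spikes, points to drift.

For future sessions, choose a power that gets starting probability near 0.9, end the task before the mice doze, and try 0.5 to 1 Hz to allow more recovery between pulses.

Add ten to twenty 1 s pulses, 15 to 20 s apart, since weakly driven LC cells reach threshold slowly. A consistent rate increase with matching waveforms can count as a tag, because LC cells appear to inhibit rather than excite their neighbours. That may not hold everywhere, so first check that firing rises before any arousal and, ideally in slices, that opsin-negative neighbours aren't excited.

I'd also drop the requirement to pass twice, which selects for the most easily driven cells. Identify units in the first block, then require stable waveform, amplitude and isolation throughout. That should recover many of your existing dropouts.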